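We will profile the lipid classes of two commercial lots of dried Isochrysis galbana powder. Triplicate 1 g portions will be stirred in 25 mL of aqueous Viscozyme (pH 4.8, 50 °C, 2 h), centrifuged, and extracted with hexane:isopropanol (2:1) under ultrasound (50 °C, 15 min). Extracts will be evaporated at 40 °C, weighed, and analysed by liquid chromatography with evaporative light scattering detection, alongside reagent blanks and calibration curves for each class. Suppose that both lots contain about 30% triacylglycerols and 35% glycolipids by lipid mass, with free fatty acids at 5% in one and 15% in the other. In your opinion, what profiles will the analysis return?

I expect both profiles to show more free fatty acids than the true 5% and 15%, with glycolipids below 35% and possibly triacylglycerols below 30%. The size of the shift cannot be predicted without a test.

The cause is the pretreatment. Two hours in warm water allows lipids to be hydrolysed before extraction begins. Isochrysis is prone to lipolysis once its cells are damaged, and drying does not reliably destroy its enzymes. Viscozyme is also a crude fungal preparation that can carry lipolytic side activities. Hydrolysing just a fifth of the glycolipids would add roughly four to five percentage points of free fatty acids, nearly doubling the lower figure.

The lots may retain different enzyme activities, so even the gap between them could change. Reagent blanks contain no algal lipid to hydrolyse, and calibration and triplicates will not expose a reproducible conversion.

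Quench dry portions of each lot in hot isopropanol, extract with chloroform and methanol, and use those as the reference profiles. Keep the Viscozyme step only if it reproduces them.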